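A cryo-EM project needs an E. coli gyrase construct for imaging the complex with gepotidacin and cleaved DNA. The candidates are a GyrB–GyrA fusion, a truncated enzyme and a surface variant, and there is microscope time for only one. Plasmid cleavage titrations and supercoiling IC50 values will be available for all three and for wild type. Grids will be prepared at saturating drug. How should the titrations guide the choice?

Picking the lowest half-maximal concentration ignores how much cleaved complex forms. Model cleavage as baseline + P × c/(CC50 + c), where c is drug concentration. At saturation the fraction approaches one, so CC50 drops out and the drug-induced yield is P. An E. coli gyrase variant can lose most of P with gepotidacin while neither CC50 nor IC50 rises.

Using equal enzyme concentrations, calculate P as the percentage of input plasmid nicked at saturation minus that construct's drug-free percentage. Give the microscope time to a construct that largely keeps both wild-type P and potency.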